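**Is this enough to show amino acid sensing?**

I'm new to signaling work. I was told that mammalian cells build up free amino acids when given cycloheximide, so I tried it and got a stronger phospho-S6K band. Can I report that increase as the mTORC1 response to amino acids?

No, because the drug also stops production of NPRL2, a GATOR1 subunit that helps keep mTORC1 off. Its loss could strengthen your band too. Overexpressed, tagged NPRL2 halves in roughly 15 minutes, though native turnover and the resulting bias are uncertain.

Instead, deprive cells of amino acids for 50 minutes, add them back at normal levels for 10, and compare phospho-T389/total S6K with mock-treated starved cells. If you need the drug, track NPRL2 and check whether amino acids and phosphorylation rise before it falls.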